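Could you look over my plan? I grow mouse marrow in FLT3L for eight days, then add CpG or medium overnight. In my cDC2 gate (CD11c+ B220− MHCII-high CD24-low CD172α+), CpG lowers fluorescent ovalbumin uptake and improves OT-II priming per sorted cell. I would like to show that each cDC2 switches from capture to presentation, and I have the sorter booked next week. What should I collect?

First find out whether CpG changed which cells occupy your gate. Untreated, about half may be CD115+ CX3CR1+ precursors that capture avidly and prime weakly. Overnight CpG depletes them, which could produce both effects without any cDC2 switching.

1. Add CD115, CX3CR1, CD83 and a viability dye. Work on ice to preserve CD115.
2. Within your existing gate, plot CD115 against CX3CR1 using fluorescence-minus-one controls. Record subset frequencies in both conditions.
3. Treat double negatives as cDC2s, separating CD83− immature from CD83+ mature cells. Keep double positives as a comparator. Selecting on CD83 negativity alone would enrich precursors.
4. Measure each subset's uptake after one hour with fluorescent ovalbumin at 37°C and 4°C.
5. Pulse parallel cultures with 100 µg/mL ovalbumin for 30 minutes, wash and sort. Titrate each subset against 25,000 naive OT-II cells for three to five days. Monitor survival, since precursor death may contribute to weak priming.

Claim a change in cDC2 behaviour only if it persists among the double negatives.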